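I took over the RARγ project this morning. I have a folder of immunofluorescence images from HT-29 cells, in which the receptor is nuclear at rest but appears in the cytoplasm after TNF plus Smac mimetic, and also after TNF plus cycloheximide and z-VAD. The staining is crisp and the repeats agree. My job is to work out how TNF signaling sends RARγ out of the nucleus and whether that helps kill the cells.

I should stain for RARα alongside RARγ under both cocktails before assigning any mechanism. It is tempting to credit TNF because both contain it, but one could release RARγ selectively while the other releases nuclear proteins indiscriminately. An entire shift could be nonspecific and still give these crisp pictures. Blocking it with a death inhibitor would not decide the matter, since that could also prevent leakage.

RARα suits me because it is a nuclear paralog of similar size. A histone or lamin could stay put even in a leaky nucleus. If RARα turns out to share the regulation, I will need an unrelated soluble nuclear protein.

I will use HT-29 cells throughout, with the same staining procedure and time points, including early ones before rupture. After subtracting background, I will integrate cytoplasmic intensity, C, and nuclear intensity, N, and calculate C/(C+N) for each receptor. A shift has to stand out from the scatter among untreated replicates and hold up when I fractionate the endogenous proteins.

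Each cocktail then gets its own verdict. Where RARγ leaves and RARα stays, I can write "selective relative to RARα." Where both leave, I must write "not specific to RARγ," whatever the other cocktail does. One comparator cannot tell me why both left, so I would need an inert nuclear reporter before claiming leakage. For now, the inherited images get the label "specificity untested."

For any selective cocktail, I will try each ingredient alone, then check with inhibitors and genetics. If Smac mimetic suffices, dominant-negative cIAP2 would test cIAP involvement, and necrostatin-1 would test whether RIPK1 kinase activity is needed.

Killing needs a separate experiment. I will deplete RARγ, measure death under each cocktail, and attempt rescue with a cytoplasm-restricted mutant. Both cocktails stay in that experiment, because a protein that escapes nonspecifically can still act in the cytoplasm.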